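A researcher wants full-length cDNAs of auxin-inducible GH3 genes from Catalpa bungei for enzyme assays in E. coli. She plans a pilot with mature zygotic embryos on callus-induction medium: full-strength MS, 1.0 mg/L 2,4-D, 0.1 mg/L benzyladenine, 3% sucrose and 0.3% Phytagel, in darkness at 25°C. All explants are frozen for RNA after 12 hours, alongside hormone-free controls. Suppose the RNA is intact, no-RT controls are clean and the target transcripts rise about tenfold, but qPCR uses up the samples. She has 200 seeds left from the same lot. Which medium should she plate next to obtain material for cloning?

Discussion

The requirement is RNA containing enough intact GH3 message to amplify complete coding sequences. The pilot supplied intact RNA with roughly tenfold induction, so the task is to decide whether any feature of that treatment makes it unsuitable for cloning.

First, consider the auxin. Many GH3 enzymes conjugate natural IAA more readily than 2,4-D, which might suggest switching. However, the compound in the plate only has to activate transcription. The enzyme will be made in E. coli and given its substrates separately, and the inducer does not alter the encoded protein. The stability of 2,4-D is an advantage here, whereas IAA would introduce an untested dose and time course.

Second, consider whether the medium is good at producing Catalpa callus. That would matter if she needed weeks of growth or regenerated plants, but GH3 genes respond to auxin within hours, and she harvests at 12 hours. Browning, poor embryogenic competence and culture-induced mutations have little opportunity to interfere. Likewise, benzyladenine or dissection may contribute to the expression pattern, but the hormone-free comparison shows that the complete treatment raises the targets. Assigning that rise to one ingredient is unnecessary for recovering their sequences.

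Third, consider whether the qPCR signal represents usable template. A short amplicon does not prove that a message is full length, but intact RNA makes widespread truncation unlikely, and clean no-RT controls argue against genomic DNA. Any difficulty in reaching the transcript ends would be solved through primers and reverse transcription, with no help from a different medium. Supply is also adequate, since cloning takes little RNA and the remaining 200 seeds come from the lot that responded.

She should therefore plate the same medium: full-strength MS with 1.0 mg/L 2,4-D, 0.1 mg/L benzyladenine, 3% sucrose and 0.3% Phytagel. A pilot-sized batch of embryos, kept in darkness at 25°C and frozen after 12 hours, is very likely to provide the template she needs, and the other seeds can stay in reserve.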